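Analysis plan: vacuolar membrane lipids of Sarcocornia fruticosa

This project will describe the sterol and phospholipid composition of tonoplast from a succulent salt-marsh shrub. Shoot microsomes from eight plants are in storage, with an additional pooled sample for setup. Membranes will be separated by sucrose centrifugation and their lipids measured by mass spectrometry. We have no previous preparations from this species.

The collection window will be determined before lipid extraction. A conventional 22% (w/w) cut could miss most tonoplast, which in the related Salicornia bigelovii lies at an estimated 26–31% sucrose (1.11–1.13 g/mL). Whether Sarcocornia behaves similarly is unknown.

We will centrifuge the pooled sample through continuous 20–45% sucrose (100,000 × g, 14 hours, 4°C). Twelve fractions will undergo refractometry and immunoblotting for V-ATPase and for plasma membrane, thylakoid, mitochondrial and endoplasmic reticulum markers. Individual samples will then be collected between steps bracketing the V-ATPase peak, with marker recovery and contamination reported alongside lipid composition.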